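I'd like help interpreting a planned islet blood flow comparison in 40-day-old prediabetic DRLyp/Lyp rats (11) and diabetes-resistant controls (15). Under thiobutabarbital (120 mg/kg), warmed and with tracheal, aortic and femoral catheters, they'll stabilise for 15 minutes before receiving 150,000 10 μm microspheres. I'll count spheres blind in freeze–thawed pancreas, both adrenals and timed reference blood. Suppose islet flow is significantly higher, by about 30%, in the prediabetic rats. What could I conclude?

Let's start with what we measure. Islet flow equals the spheres in islets divided by the spheres in reference blood, multiplied by the withdrawal rate. That calibrates each rat for dose and cardiac output, while agreement between the adrenals checks mixing.

Could anaesthesia and catheterisation leave the groups at different pressures? They could, and the reference sample wouldn't remove a real pressure effect on flow. But even in a passive vascular bed, we would need roughly 30% more pressure, say 130 against 100 mmHg, to explain the whole result, and autoregulation would raise that requirement. These are age-matched, related rats, not yet diabetic, given the same anaesthetic, warming and recovery time. A systematic gap that large is unlikely, and the arterial catheter lets us check directly. Whole-pancreas and adrenal flows also help reveal a general circulatory shift.

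Next, do we have enough spheres? If roughly 0.5–1% of cardiac output reaches the pancreas and about a tenth of that reaches islets, we get around 75–150 islet spheres per rat. That means about 10% counting error per animal, or roughly 4% on the comparison between groups of 11 and 15. This is well below 30% and is already included in the scatter behind our significance test.

We should also consider whether there is simply more islet tissue. About 30% more would give the same result with unchanged perfusion per unit of tissue. Nothing here suggests that, and total flow would still be higher, but we would need islet mass before claiming that each islet is better perfused.

So we can conclude that, under this anaesthesia, 40-day-old DRLyp/Lyp rats have about 30% higher islet blood flow than resistant controls, before overt diabetes. Reporting it alongside pressure, glucose and the islet share of pancreatic flow will show how selective it is. We can't yet say that it causes diabetes or results from insulitis.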